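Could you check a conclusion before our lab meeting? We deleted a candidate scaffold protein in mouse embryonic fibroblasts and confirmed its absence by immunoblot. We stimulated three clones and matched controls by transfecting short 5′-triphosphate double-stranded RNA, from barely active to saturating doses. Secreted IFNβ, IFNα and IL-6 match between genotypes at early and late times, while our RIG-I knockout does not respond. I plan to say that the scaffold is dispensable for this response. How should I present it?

Your reading is sound. Equal interferon can mislead when it comes from wild-type Sendai infection, which can hide a partial contributor, possibly through the viral C and V antagonists. You used transfected RNA, so no viral proteins were present, and your cytokines already reflect both the interferon and NF-κB outputs. Plot the dose responses and time courses for each clone, with the RIG-I knockout and the immunoblot alongside. State that the scaffold is dispensable for the RIG-I response to this RNA in these fibroblasts. As with any single knockout, redundancy remains possible.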